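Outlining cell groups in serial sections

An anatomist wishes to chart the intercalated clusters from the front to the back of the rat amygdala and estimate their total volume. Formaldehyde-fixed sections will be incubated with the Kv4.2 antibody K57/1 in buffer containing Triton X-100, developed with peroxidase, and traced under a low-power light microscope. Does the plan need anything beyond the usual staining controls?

The ordinary procedure is sufficient. K57/1 does call for extra care when a measurement distinguishes one side of a membrane from the other. Under the electron microscope, it labels the cytoplasmic side in aldehyde-fixed intercalated neurons, although it was raised against a loop predicted to lie outside the cell. Someone counting only external gold, or only replica E-faces, would overlook its specific signal.

Here, however, Triton gives the antibody access to both sides, and the objects being traced are whole clusters of cells. A membrane is only several nanometers thick, far below the resolution of the objective. Reaction product on either side produces the same regional outline, so determining the side could not alter the map.

Take evenly spaced sections from a random starting point, stain them together with the routine controls, and trace the strongly labeled clusters, using adjacent Nissl sections for orientation. Then multiply the summed cluster area by the distance between sampled sections to obtain the volume.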